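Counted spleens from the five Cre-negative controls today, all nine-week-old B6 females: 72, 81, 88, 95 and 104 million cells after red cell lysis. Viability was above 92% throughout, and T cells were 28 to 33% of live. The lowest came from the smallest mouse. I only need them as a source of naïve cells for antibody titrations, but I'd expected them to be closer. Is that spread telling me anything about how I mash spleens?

No, that spread is normal, and your mashing sounds fine. Counts of 72 to 104 million are right for nine-week-old B6 females, and your coefficient of variation is only about 14%. Spleen size differs between mice, as your smallest one suggests, and a manual count alone can vary by 10% or so. High viability and steady T cell percentages also argue against rough handling or selective loss.

You have roughly 20 to 34 million T cells per spleen, which is plenty. For the titrations:

- Pool the spleens you need so that every dilution sees the same cells.
- Keep cell number, volume, time and temperature the same as in your real experiments. One million cells in 100 µl for 20 to 30 minutes at 4°C is typical.
- Run six to eight twofold dilutions, starting at about twice the suggested concentration, with Fc block, a viability dye and an unstained control.
- Choose the lowest concentration that sits comfortably on the stain index plateau.

If the panel includes activation markers such as CD69 or CD25, stimulate some cells overnight with anti-CD3 and anti-CD28, then mix them with resting cells to get clear positive and negative populations.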